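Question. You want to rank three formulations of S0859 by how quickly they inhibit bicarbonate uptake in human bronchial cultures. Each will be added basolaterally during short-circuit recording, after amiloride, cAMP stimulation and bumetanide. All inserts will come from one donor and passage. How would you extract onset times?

Model answer. Donor variation cannot confound the ranking, since there is only one donor. However, a summed signal is standing in for one drug target, and anything else the drug moves will be booked to that target. The zinc chelator TPEN, for example, also captures copper, whose effects then pass for zinc's.

Here the sum includes a small, passing rise in current evoked by S0859. It persists under CFTR block and is sensitive to CaCCinh-A01, so calcium-activated chloride channels probably carry it. A formulation evoking more of it could look slower.

Measure this transient for each formulation in CFTR-blocked inserts, and exclude that interval before fitting. Suppression with CaCCinh-A01 is acceptable if it demonstrably removes the rise and spares CFTR current. Subtraction requires a blocked trace that returns to baseline, because some preparations show real inhibition without CFTR. Rank only those apparent time constants that stay stable with later fitting windows.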